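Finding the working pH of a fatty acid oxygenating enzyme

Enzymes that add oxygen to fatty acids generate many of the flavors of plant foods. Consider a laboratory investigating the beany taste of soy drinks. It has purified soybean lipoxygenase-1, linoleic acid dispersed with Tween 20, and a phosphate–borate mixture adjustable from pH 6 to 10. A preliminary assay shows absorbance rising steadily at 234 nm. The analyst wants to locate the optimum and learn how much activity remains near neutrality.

The identity of the enzyme decides whether the mixed buffer is a reasonable choice. Purified fatty acid α-dioxygenases can be strongly inhibited by phosphate and certain sulfonate buffers, so their profiles are best begun in separate acetate, Tris and glycine solutions. Lipoxygenase uses similar substrates, but it is a non-heme iron enzyme unrelated to those heme proteins. Phosphate and borate are both standard media for it, and the ordinary procedure applies.

Begin by adjusting portions of the mixture in steps of half a pH unit at 25 °C. Bring them to similar ionic strength with sodium chloride, and let them equilibrate with air. Prepare the linoleic acid stock freshly, because autoxidation raises its background absorbance.

Next, place buffer and about 0.1 mM substrate in a quartz cuvette, keeping the detergent concentration the same throughout. Record the blank slope, add a small volume of enzyme, mix and follow the absorbance at 234 nm. Fit the early linear region after any brief lag. Check that doubling the enzyme doubles the slope, then measure every pH in triplicate and confirm the pH of the finished reactions.

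Subtract the blank and convert each slope with v = (ΔA/Δt)/(ε × l), where l is the path length and ε is about 25,000 M⁻¹ cm⁻¹ for the hydroperoxide product. In a 1 cm cuvette, 0.025 absorbance units per minute corresponds to 1 µM per minute.

Finally, express each mean as a percentage of the highest and plot a single curve against measured pH. Read off the optimum and the percentage remaining at pH 7. Fatty acids become less soluble as pH falls, so note any cloudiness and remember that the lower limb may partly reflect substrate availability. Report the buffer, detergent and substrate concentrations with the curve.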